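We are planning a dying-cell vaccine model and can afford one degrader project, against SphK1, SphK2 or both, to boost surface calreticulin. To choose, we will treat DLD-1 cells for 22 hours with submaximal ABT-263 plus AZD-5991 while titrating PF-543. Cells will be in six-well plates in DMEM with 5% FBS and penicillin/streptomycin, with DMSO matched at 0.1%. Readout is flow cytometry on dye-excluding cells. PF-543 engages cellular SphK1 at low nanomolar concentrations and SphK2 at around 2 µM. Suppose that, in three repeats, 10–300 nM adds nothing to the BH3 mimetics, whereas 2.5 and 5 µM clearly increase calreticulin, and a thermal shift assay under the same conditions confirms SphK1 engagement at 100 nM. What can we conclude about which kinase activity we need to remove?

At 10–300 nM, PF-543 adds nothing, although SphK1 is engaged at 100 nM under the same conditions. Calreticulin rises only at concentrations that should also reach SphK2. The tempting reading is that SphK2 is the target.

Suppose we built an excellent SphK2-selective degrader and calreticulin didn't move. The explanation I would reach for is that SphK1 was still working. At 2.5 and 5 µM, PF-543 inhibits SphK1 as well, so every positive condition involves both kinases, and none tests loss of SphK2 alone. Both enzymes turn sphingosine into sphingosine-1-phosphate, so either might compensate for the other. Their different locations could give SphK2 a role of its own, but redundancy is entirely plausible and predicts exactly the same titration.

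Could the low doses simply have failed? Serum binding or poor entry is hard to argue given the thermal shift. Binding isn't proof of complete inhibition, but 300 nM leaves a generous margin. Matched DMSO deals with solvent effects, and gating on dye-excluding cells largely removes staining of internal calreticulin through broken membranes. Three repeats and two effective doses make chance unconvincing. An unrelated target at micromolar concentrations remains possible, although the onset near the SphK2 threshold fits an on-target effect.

There is still one way the low doses could fail with the enzyme completely blocked. I have been treating the two kinases as the only sources of sphingosine-1-phosphate, but what else is in the well? Serum contains that lipid, and every condition has 5% FBS. If the medium replaces what SphK1 normally makes, inhibiting SphK1 would look useless even if it were the enzyme that matters. A binding assay cannot detect that kind of bypass.

This is a risk, and the facts given don't tell me how large it is. It does mean that the need for micromolar drug might belong to the culture medium, so I can't use it to strike SphK1 alone off the list.

I would choose no target yet. I would run the same dose series in delipidated and ordinary serum, comparing each with the BH3 mimetics alone in that medium. If nanomolar PF-543 works once lipids are removed, SphK1 becomes the leading candidate, and if it still fails, SphK2 or an off-target action gains ground. Because delipidation removes many lipids, I would add sphingosine-1-phosphate back before attributing any difference to it. I am confident that the current titration cannot identify which activity we must remove.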